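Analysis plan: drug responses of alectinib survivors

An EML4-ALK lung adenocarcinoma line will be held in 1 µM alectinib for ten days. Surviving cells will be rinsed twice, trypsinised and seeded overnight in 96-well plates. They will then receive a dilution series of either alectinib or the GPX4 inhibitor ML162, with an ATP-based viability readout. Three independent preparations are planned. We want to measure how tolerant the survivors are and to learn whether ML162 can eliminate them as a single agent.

Both answers depend on whether ALK is active in the vehicle wells. Its phosphorylation can stay suppressed after a night without alectinib. That could lower the control signal, exaggerate tolerance and turn ML162 treatment into an unintended combination. Growth-rate correction relies on those same wells, and an arbitrary long rest risks losing tolerance.

1. We will first measure ALK recovery after our exact rinsing and seeding procedure. Lysates will be collected on days 0, 1, 3, 7 and 15, and at every dosing and readout time.
2. Each blot will include untreated parental cells and survivors maintained on alectinib. With r defined as phospho-ALK divided by total ALK, recovery equals (r_washout − r_on-drug)/(r_parental − r_on-drug). Values near zero mean continued suppression, and values near one mean recovery.
3. Phospho-ERK and phospho-AKT will not decide recovery, since EGFR/HER3 signalling can restore them while ALK remains off.
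4. We will assay parental cells, survivors kept on drug, freshly washed survivors and survivors at the earliest recovery. Each group will have time-zero counts, and we will report change from baseline beside vehicle-normalised viability.
5. Recovered cells will receive ML162 with and without alectinib, alongside a repeat tolerance test. Killing without alectinib will support independence from ALK inhibition. Loss of both tolerance and sensitivity will be reported as inconclusive.
6. A parental pilot will set the assay length, because alectinib's effect on growth can develop slowly. If inhibition falls short of half, we will extend the assay or report IC30. Caspase activity divided by viability will be used to corroborate tolerance.

Unless ALK activity is verified during the assay, we will describe responses as measured "in inhibitor-free medium one day after washout" and state that suppression may have continued.

These controls are precautions based on limited evidence. The timing of recovery, the size of any viability bias and whether GPX4 sensitivity needs ALK suppression are all unsettled.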